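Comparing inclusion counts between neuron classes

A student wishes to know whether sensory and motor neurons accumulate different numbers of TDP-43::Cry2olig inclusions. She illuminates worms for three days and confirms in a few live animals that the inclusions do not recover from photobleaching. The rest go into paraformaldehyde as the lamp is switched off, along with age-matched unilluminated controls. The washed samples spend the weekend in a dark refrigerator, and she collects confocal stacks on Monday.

Fixation at lights-off means that Monday's images record the end of illumination. A dark interval matters when the neurons remain alive. In living worms, inclusions that show no bleaching recovery at six hours can nevertheless dissolve at about twelve, and fluorescence eventually becomes chiefly nuclear. Reports of that timing are mixed, so anyone planning delayed live imaging should measure it in their own strain and work within it. Here, crosslinking has stopped the process, and routine counting is appropriate.

The student should code the stacks and apply one size and intensity threshold throughout. She then counts inclusions along a fixed length of neurite, such as the first 20 micrometers from the cell body, and averages within each neuron class for each animal. Subtracting the corresponding unilluminated mean gives the light-induced count. The two classes are compared as paired measurements within animals, and the experiment is repeated on independent plates. As with any fixed preparation, she should check that morphology resembles the live images, and consider whether expression differs between the classes.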